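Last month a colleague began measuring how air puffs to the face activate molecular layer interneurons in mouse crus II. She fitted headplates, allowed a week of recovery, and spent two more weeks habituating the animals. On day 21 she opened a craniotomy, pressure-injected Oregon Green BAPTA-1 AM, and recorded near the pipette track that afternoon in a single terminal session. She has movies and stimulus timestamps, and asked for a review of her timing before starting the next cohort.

Her timing is sound. Imaging cerebellar interneurons near an injection three weeks after surgery would be worrying if that surgery had delivered AAV-hSyn-D3cpv. Cells expressing that construct nearby become bright within three or four days and may deteriorate by about day 6, or day 12 with mannitol. Training and recording then have to fit around that deadline.

What she injected was a synthetic dye, and it went in on the recording day. During the preceding three weeks, the cells contained no indicator and had met no virus. The long habituation therefore used up none of their imaging life, and there is no reason to shorten it or add mannitol.

She should keep the same routine, allowing about an hour for loading and recording within the next few hours. For the existing movies, she can correct motion, outline the somata, calculate ΔF/F against the prestimulus baseline, and average trials aligned to the puff. The ordinary checks for bleaching, neuropil contamination and poorly loaded fields are sufficient. The next cohort can go ahead unchanged.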